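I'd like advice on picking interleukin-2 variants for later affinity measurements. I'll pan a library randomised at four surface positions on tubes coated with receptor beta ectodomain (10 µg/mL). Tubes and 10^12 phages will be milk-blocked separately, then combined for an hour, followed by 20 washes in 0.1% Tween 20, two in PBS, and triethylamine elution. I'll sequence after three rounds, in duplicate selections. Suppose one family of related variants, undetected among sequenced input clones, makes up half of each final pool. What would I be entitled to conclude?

Let's ask what could carry a family from undetected to half the pool twice. Chance is a poor explanation, and several related sequences argue against one lucky, fast-growing clone, although both selections share any bias in the starting library.

Could the family simply be sticky? It would have to escape milk competition in solution, survive 22 washes and outcompete receptor binders for three rounds. Changing four surface residues could create a hydrophobic patch, but these conditions work against it, so we would rank stickiness as unlikely. Binding to milk-only and unrelated-protein surfaces is easy to check.

Display level deserves more weight. Panning was developed with peptides and antibody fragments, and it tracks affinity only when clones present similar amounts of folded protein. Interleukin-2 is aggregation-prone and folds inefficiently in bacteria, so surface substitutions can change its display substantially. A fivefold capture advantage per round becomes roughly 125-fold over three, whether it comes from display or affinity. A densely coated tube also rewards the occasional multivalent particle. This could account for much of the enrichment, so we cannot rank affinities by abundance, although the family remains worth measuring.

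We can conclude that the family is reproducibly favoured by this selection, probably through receptor-dependent capture, and is the right first choice for follow-up. We cannot yet say that it binds more tightly than wild type. We should take several members and wild type forward, compare phage binding at equal display using a tag, and measure affinity with purified monomeric proteins.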